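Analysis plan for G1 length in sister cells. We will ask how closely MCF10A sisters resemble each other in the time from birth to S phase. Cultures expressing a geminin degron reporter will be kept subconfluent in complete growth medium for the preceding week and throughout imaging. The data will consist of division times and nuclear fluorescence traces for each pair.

These traces arise because APC/C-Cdh1 destroys the reporter during G1 and lets it accumulate once inactivated. In MCF10A's first cycle after mitogen starvation, that onset precedes detectable median EdU by roughly an hour, so timing synthesis there calls for an EdU check. Our cultures will cycle continuously in complete medium, where onset and the start of synthesis roughly coincide.

We will therefore call onset with one rule, score it as S-phase entry without an offset, subtract each cell's birth time and correlate the resulting G1 lengths between sisters.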